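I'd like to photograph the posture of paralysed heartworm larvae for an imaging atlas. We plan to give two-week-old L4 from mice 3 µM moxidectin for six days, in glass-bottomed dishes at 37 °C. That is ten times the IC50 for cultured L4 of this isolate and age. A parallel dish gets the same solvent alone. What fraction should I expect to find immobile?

Most people would ask about solvent toxicity, but your parallel dish will reveal that. My concern is that your tenfold margin was calculated under one set of living conditions and will be used under another. Laboratory surroundings often make organisms seem easier to subdue than they really are. Targocil, for example, stops staphylococci growing in broth, yet much larger doses can fail to stop their wall polymer building up in serum, and nobody knows why.

Your margin comes from culture, while your larvae grew in a host. Expect few to be paralysed, leaving you little to photograph.

Mouse-reared L4 have a moxidectin IC50 of very roughly 50–65 µM, against 0.3 µM for cultured ones, probably because culture stunts and weakens them. Before booking the microscope, try 3, 10, 30, 60 and 100 µM, checking first for precipitation in complete medium and matching your solvent dish to the top dose. Add 200–300 µM only if it stays dissolved, and image at the lowest concentration that stills enough larvae.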